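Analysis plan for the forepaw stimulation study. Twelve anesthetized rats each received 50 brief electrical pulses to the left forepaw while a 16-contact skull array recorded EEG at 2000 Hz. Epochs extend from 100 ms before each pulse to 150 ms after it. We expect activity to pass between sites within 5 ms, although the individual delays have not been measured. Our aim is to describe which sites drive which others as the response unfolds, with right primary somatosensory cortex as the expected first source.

The 2000 Hz sampling rate determines how these trials should be combined. Covering 5 ms takes ten lags, which means 2,560 changing coefficients for 16 channels. A General Linear Kalman Filter fitted jointly to all trials, with customary constants near 0.02, adapts fast enough to fill those coefficients with noise. Spurious links can then hide the true driver even though the model fits the voltages closely. We will therefore fit every trial separately and average the resulting connectivity, which suppresses these errors.

Estimation. We will use order ten and set the noise covariance and coefficient drift constants to 0.03. All clean epochs will be included, although little further gain is expected beyond roughly 20. Each epoch's lag matrices A_r will give A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Squared partial directed coherence from site j to site k will be |A_kj|² / Σ_m |A_km|². Only then will we average across trials and our chosen band of 30–100 Hz.

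Validation. Outflow is defined as a site's summed influence on all other sites. At the somatosensory outflow peak, we will subtract the next strongest site's outflow and bootstrap that margin across rats, requiring a 95% interval wholly above zero. We will also compare anatomical targets with equidistant control contacts and check peak latency against physiology, recognizing that separate fits peak somewhat late. Goodness of fit will not count as validation.

Sensitivity. Because the settings have only narrow support, we will rerun orders nine to twelve and constants of 0.02 and 0.05. Where information criteria disagree, we will favor a slightly higher order.

Alternatives. Joint fitting would require antialiased downsampling to about 500 Hz with proportionally fewer lags, risking the loss of brief interactions. Constants near 0.001 at the full rate are less tested and surrender its speed advantage. Neither option is planned.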